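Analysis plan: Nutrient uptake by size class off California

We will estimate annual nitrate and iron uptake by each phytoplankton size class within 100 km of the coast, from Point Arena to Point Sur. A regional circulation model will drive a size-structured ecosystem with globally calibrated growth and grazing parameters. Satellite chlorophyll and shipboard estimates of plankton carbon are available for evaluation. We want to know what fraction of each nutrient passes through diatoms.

The usual first move would be to confirm chlorophyll and then sum uptake by class. That could credit the nutrients to the wrong cells. In a California Current model of this type, cyanobacteria lead for most or all of the year and diatoms come last under any common low-prey refuge, whether Ivlev, sigmoid or fixed-threshold.

We will therefore evaluate coastal carbon by group first, retaining the refuge if diatoms agree with the ship data. A shortfall will trigger one rerun in which each grazer receives the threshold T = 0.012·V^0.27 mmol C/m³, V being its volume in µm³. This gives diatoms coastal dominance in that model. Maximum grazing will be scaled by X/(X + k)·(1 − exp(−ΛX)), replacing only the saturation and refuge factors. Here X = max(F − T, 0), F is preference-weighted total prey, k is the half-saturation constant and Λ = 1 m³/mmol C.

Both runs will be scored on diatoms, chlorophyll, zooplankton-to-phytoplankton carbon and grazer sizes. We anticipate few large zooplankton and none of the largest diatoms. Provided diatom biomass recovers and the other scores are acceptable, we will calculate both budgets from the rerun.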